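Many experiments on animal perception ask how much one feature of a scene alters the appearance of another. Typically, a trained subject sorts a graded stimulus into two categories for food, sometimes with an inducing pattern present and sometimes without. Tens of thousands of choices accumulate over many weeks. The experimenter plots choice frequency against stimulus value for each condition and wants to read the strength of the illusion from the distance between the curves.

Place the boundary between rewarded answers at the animal's estimated perceptual shift. To find it, interleave conditions and jointly fit cumulative normals with midpoints P_c + D. Here D is a common decision bias, and P_c is the context's shift, zero without the inducer. Use informative priors, update after every choice, and take only P_c as the boundary.

A physical boundary teaches subjects to counteract the illusion. Rewarding ambiguous trials randomly, always or never preserves that incentive, because the other errors remain asymmetric. Direct support is limited, so monitor estimates for decline across sessions.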